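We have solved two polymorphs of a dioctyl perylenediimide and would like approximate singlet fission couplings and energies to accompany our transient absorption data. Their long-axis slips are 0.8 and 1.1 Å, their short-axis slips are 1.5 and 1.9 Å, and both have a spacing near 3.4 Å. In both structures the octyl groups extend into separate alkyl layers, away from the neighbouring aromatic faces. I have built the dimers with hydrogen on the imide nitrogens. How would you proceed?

Your hydrogen-capped dimers are suitable for this job. Trimming becomes a problem when it removes chain atoms lying over the partner's π core, typically with a long-axis slip around 3 Å and very little short-axis slip. Your octyl groups point away into their own layers, so there is no such contact to preserve. Go ahead with the usual calculation.

1. Keep the capped monomers at the measured slips and spacing. Do not relax the dimers, because that would lose the packings you want to compare.

2. Calculate the ground state, excited singlet, triplet, cation and anion of the monomer. CASSCF(8,8) is a practical starting level. Use the same basis and active space for both polymorphs.

3. Assemble the two singlet exciton combinations, the singlet-coupled triplet pair and both charge-transfer configurations for nonorthogonal configuration interaction.

4. Mix the charge-transfer configurations into the singlet excitations, and then separately into the triplet pair. This deserves most of your attention, as it commonly increases the coupling by about an order of magnitude.

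5. Obtain V = [H_if − S_if(H_ii + H_ff)/2]/(1 − S_if²), where i and f label the mixed singlet and triplet-pair states, H denotes Hamiltonian elements and S their overlap. Do this for both excitons, since the optically dark one can be much more strongly coupled.

6. Find ΔE by subtracting the singlet energy from the triplet-pair energy, with dynamic correlation included. Hydrogen caps are adequate here too. To relate the results to your kinetics, compare V² exp(−ΔE/2kT) between the polymorphs at the measurement temperature.

Report the couplings as approximate values for hydrogen-capped models. If they come out within several meV of each other, describe them as similar, since the model does not support so fine a distinction.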